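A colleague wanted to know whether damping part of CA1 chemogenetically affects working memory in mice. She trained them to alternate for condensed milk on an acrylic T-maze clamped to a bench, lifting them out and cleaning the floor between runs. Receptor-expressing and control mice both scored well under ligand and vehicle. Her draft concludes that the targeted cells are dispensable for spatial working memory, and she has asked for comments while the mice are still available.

The conclusion is premature. On a clamped maze, a mouse with weakened spatial memory may succeed by avoiding the arm whose seams and scuffs it has just encountered. Cleaning leaves those features intact. The design needed a condition in which no feature of the apparatus predicts reward.

I would retest on a symmetrical, rotatable cross surrounded by clear landmarks. Run the sample from south with north blocked. Lift the mouse and give the maze a quarter or half turn, mixing angles and directions unpredictably. Block the new north arm, release from the new south arm, and reward the room position opposite the sample. Allow at least four practice sessions without ligand, and confirm that controls stay well above chance. That check matters because support for this approach is limited and comes from rats.

Then test both groups on both versions under ligand and vehicle, counterbalancing order and matching delay and handling. Examine the virus-by-drug interaction in each version. Calling a deficit rotation-specific requires the three-way interaction, while calling performance spared needs a Bayes factor favoring no effect.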